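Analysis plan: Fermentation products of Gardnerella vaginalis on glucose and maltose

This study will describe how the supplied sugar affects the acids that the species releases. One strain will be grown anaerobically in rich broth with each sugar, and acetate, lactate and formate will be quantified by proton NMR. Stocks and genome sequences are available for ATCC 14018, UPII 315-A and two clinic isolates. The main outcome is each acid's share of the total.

The strain will be selected on verified function, with type status serving only as a tiebreaker. ATCC 14018, the customary choice, will be excluded because it lacks detectable formate secretion. Using it would inflate the other acids' shares and omit a substrate for another vaginal anaerobe. A premature stop codon in its pyruvate formate-lyase gene is the likely, though unproven, cause. UPII 315-A is the leading candidate because it secretes formate like other Gardnerella.

Before the sugar comparison, we will confirm species identity and screen the candidate's genes for each acid for stops, frameshifts and truncations. Three 48-hour cultures will then establish net secretion, calculated as the supernatant concentration minus that of matched uninoculated broth. Low formate will prompt retesting with 10 and 100 mM pyruvate, with growth monitored for inhibition. Adding 1 mM sodium hypophosphite should remove most formate while barely reducing growth if the lyase is its source.

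Each share will equal that acid's net concentration divided by the sum for all three. Yields will be reported as specific to this strain and medium.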